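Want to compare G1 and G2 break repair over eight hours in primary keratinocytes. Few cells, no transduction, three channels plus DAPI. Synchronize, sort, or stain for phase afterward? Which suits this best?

Stain for phase afterward. It uses the fewest cells, whereas synchronization can cause damage or differentiation in keratinocytes, and sorting costs cells and stresses them.

Alongside DAPI, I'd use these three channels:

- EdU marks cells to exclude. Add 5 to 10 µM about 30 minutes before irradiation and leave it on, so anything passing through S is labeled.
- CENP-F separates the remaining cells into G2 (positive, 4N) and G1 (negative, 2N).
- Gamma-H2AX reports repair, with 53BP1 as an alternative if the background is high.

Seed around 3,000 to 5,000 cells per well in a coated 96-well imaging plate, and keep them subconfluent in low-calcium medium. Give 2 Gy and fix at 0.5, 2, 4 and 8 hours, using one plate per time and matched unirradiated controls. G2 cells will be limiting, so check in a pilot that you can score 50 to 100 per condition, ideally from each of three donors.

Subtract background and normalize each phase to its own 30-minute count, because G2 cells start with about twice the breaks. Some may divide, even by two hours, and contaminate G1 with damaged, EdU-negative daughters. To check, keep extra irradiated and control wells in nocodazole (titrate from 50 ng/mL) from an hour before irradiation until the two-hour fixation, excluding mitotic cells from scoring. A lower induced G1 signal suggests carry-over. Prolonged arrest itself causes damage, so for later times, track divisions by brightfield or report the cells as G1 at fixation. Differentiated cells also look like G1, which you can check with involucrin in a spare well.

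Sorting is only worthwhile if you need an assay without phase markers, such as a blot.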